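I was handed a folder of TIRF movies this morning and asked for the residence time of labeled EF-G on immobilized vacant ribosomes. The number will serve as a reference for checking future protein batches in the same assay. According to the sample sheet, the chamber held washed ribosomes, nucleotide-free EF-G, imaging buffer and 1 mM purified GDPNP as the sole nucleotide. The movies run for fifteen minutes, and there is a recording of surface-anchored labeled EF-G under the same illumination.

Each bright interval starts when a factor binds and ends when it leaves, its dye bleaches or the movie stops. I need the departure rate, so I should think about which exits are available.

In translation mixtures containing both GDPNP and GTP, bound EF-G appears to trade analog for GTP, hydrolyze it and leave. More analog relative to GTP then stretches the stall, potentially severalfold. With such data I would vary the ratio at constant total nucleotide and fit the slow lifetime and fraction at each point.

But GDPNP is the only nucleotide on this sheet. Rescue by GTP cannot happen, and there is no ratio to vary. An ordinary dwell analysis will give the reference they want.

First, I will select spots with single-fluorophore intensity and extract bright intervals using one threshold and one minimum duration, tmin. I will use events whose arrival I can see, and mark those still bright in the final frame as censored.

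Second, I will fit an exponential by maximum likelihood. The observed lifetime is the sum of (t − tmin) over all events, including censored ones, divided by the number of observed endings. I will compare the fit with the survival curve and add a second component only if needed.

Third, I will get the bleaching lifetime from the anchored protein and apply 1/τ = 1/τobserved − 1/τbleach. If bleaching accounts for most endings, the correction will be unreliable and I will ask for dimmer movies.

Fourth, I will bootstrap over ribosomes and bleaching traces to get a 95% interval.

Finally, I will report the residence time at 1 mM GDPNP, with the buffer, temperature and event count. Future batches measured under those conditions can be compared directly with it.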